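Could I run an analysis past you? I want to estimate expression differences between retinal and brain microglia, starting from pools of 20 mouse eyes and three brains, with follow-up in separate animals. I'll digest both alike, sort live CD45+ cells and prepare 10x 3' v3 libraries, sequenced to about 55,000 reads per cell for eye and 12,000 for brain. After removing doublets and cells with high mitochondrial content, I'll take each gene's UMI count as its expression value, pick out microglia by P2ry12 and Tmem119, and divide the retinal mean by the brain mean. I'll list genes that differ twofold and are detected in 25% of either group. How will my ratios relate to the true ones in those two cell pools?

Let's write a gene's mean UMI count as its true abundance multiplied by the fraction of molecules we capture and sequence. Dividing retina by brain recovers the true ratio only if that fraction cancels. Matching the chemistry helps with capture, but we are giving eye cells about 4.6 times as many reads and applying no normalisation.

Do UMIs rescue us? They remove duplicate reads, but cannot restore molecules we never sequenced. Both libraries would need to be near saturation, which is unlikely at 12,000 reads per cell. As a rough illustration, suppose each cell yields 8,000 captured molecules and half the reads are usable. Random sampling gives us about 4,200 UMIs in brain and 7,700 in eye, a 1.8-fold difference between identical cells. With 20,000 molecules, it approaches threefold. That is as large as our cutoff.

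The 25% filter won't protect us, because detection also rises with depth and a gene can qualify through the eye alone. Selecting on P2ry12 and Tmem119 counts adds a related bias, since shallow sequencing preferentially retains brain cells with more RNA or stronger marker expression. That could offset some inflation, but we cannot expect it to cancel.

So our ratios will be systematically inflated towards retina, probably by roughly two- to threefold. Many unchanged genes will be listed as retina-enriched, while genes truly twofold higher in brain may look unchanged. We should downsample the eye reads to comparable usable depth per microglial cell before counting UMIs, identify microglia by cluster, and recalculate the detection rates. Then we can apply size-factor normalisation, check that well-expressed genes centre near a ratio of one, and read the results as relative expression when choosing genes for follow-up.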